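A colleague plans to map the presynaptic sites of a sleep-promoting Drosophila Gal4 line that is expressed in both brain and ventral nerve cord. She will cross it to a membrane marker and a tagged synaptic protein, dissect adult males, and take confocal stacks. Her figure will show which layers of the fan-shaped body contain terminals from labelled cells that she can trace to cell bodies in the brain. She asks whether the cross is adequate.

The usual approach is to use the driver as it comes, and its flaw in behavioural work is that every labelled cell gets manipulated while the brain gets the credit. That matters when activation produces extra sleep and a later drop is read as homeostatic rebound. With one driver or more, the drop in males kept in constant darkness disappears when tsh-Gal80 suppresses cord expression, even though sleep is still induced. An experiment of that kind calls for the Gal80 comparison, with the two phases scored separately.

Her cross, however, contains only markers. Nothing is activated, and no sleep change has to be assigned to a group of cells. She sees where the terminals lie and traces them to their cell bodies, so labelled cord cells do not undermine her claim. Building in tsh-Gal80 would cost an extra stock without changing the answer.

The ordinary checks on staining background and tracing quality are sufficient. She should set up the cross as written and begin dissecting.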